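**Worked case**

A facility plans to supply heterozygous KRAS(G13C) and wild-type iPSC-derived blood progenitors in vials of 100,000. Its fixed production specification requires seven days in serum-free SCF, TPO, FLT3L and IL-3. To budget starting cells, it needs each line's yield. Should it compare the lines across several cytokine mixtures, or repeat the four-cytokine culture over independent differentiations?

Testing different candidates at one setting can misrepresent how they perform at another. An acid-loving RNA polymerase, for instance, is underrated in standard alkaline buffer. These mutants, too, can outdo wild type in survival and cycling with SCF plus FLT3L, yet yield less with IL-3, even with elevated BCL-xL among survivors. That pattern varies between laboratories and needs checking before any general claim about fitness.

The error, however, requires carrying a result beyond the conditions tested. Here the test medium is the production medium, so any shortfall is exactly what the budget must include. Choose the second approach. Plate equal sorted numbers, count viable cells on day seven, and divide the required harvest by each line's fold expansion.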